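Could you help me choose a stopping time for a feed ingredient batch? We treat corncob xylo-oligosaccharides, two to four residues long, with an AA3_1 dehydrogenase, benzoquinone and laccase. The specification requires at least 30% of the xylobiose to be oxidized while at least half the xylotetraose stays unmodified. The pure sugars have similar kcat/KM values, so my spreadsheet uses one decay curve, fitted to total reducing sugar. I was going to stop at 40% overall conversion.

Your stopping time depends on the selectivity in the real mixture, which neither the separate constants nor total reducing sugar establishes. Longer chains can be oxidized faster than their constants suggest, so xylotetraose could already be below specification at 40% overall conversion. This behavior is not well enough documented to borrow a correction factor.

1. Run small triplicate batches of your actual feedstock at the production enzyme and acceptor levels.
2. Withdraw samples at about 1, 3, 7 and 24 hours, moving earlier if conversion is fast.
3. Measure all three sugars and their acids by individually calibrated HILIC with light scattering detection. Check that each chain length's total is conserved, since hydrolysis would distort the result.
4. Calculate S = ln(1 − f4)/ln(1 − f2), where f4 and f2 are the oxidized fractions of xylotetraose and xylobiose.

Your specification requires S to be no greater than ln(0.5)/ln(0.7), or about 1.9. If it is comfortably lower, stop between the measured times at which f2 reaches 0.3 and f4 reaches 0.5. If it stays higher, no stopping time will work, and you should consider oxidizing a xylobiose fraction separately and blending it back.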